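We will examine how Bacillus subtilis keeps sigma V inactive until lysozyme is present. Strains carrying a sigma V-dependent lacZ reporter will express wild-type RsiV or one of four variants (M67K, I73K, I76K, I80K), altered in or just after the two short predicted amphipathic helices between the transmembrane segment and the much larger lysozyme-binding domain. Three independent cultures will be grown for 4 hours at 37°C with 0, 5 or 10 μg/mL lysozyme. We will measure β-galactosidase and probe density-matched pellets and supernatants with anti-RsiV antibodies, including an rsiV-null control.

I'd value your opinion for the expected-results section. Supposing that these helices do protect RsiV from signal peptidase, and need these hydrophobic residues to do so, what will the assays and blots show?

Let's draw RsiV with its transmembrane anchor, the two helices lying against the membrane, and the large domain outside. If hydrophobic contacts hide the cleavage site, adding a lysine should loosen them and let signal peptidase cut without lysozyme. RasP then processes the remaining stub, freeing sigma V.

We should first ask whether the variants remain cleavable. Charge substitution works neatly when a protective element is separate from the site it protects, but here M67 lies immediately after the cut. Signal peptidase mainly requires small residues at −1 and −3, which we retain, and tolerates most residues at +1. M67K might be processed somewhat differently, but a complete block is unlikely, and the transmembrane anchor is unchanged in all four variants.

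Next, comparing pellet with supernatant works best for stable, soluble secreted proteins, and Bacillus has both a thick wall and extracellular proteases. Our product is a folded domain of roughly 25 kDa, small enough to cross the wall and large enough to keep most antibody epitopes. Proteolysis might weaken its band, but would have to be nearly complete to hide it. Lysozyme could also spill protein by lysing cells, but that would release full-length RsiV, and our decisive comparison contains no lysozyme anyway.

So we expect wild type without lysozyme to show low β-galactosidase, full-length RsiV in the pellet and little or no supernatant fragment. At 5 and 10 μg/mL, reporter activity and released fragment should rise. The variants should already show high reporter activity and released fragment without lysozyme, with a smaller share of their RsiV remaining full length. Lysozyme should give them less fold induction, with partly disrupted variants retaining some response. If rsiV is under its native sigma V-dependent promoter, new synthesis may keep the pellet band visible, so we should emphasise the fragment. The null should lack both bands and, provided sigV is intact, show high reporter activity throughout.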